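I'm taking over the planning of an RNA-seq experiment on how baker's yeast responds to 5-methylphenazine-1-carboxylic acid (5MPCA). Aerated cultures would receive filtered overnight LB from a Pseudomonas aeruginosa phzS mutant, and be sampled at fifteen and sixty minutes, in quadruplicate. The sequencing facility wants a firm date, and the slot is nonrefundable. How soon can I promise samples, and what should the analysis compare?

Both answers hang on a treatment whose contents have been read off a pathway diagram. A diagram says which product disappears when a step is cut. It can't promise that the preceding compound accumulates, and a complex medium will provoke some response whether it does or not.

Here the cut is at PhzS, and the hoped-for compound is 5MPCA, which can be nearly absent from such mutants' overnight medium. The explanation isn't known. I could spend the slot on a convincing list of genes that respond to other bacterial products. Since the shortfall isn't seen consistently across labs, I'll test our filtrate by LC-MS for m/z 239.0815 before offering any date.

The schedule needs room for building a replacement: E. coli K-12 expressing phzA-G, phzM and phzS frameshifted at nucleotide 998. I'd grow it overnight at 30 °C with plasmid selection, confirm production, and compare it with empty-vector and precursor-only filtrates carrying the same antibiotic. Effects would belong to 5MPCA together with its spontaneous red derivatives. Dithiothreitol at 5 mM, added just before use, increases activity against bacteria, but that benefit is untested in yeast, where it causes stress of its own. I'll pilot doses with and without it, match it in every control, and only then book.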